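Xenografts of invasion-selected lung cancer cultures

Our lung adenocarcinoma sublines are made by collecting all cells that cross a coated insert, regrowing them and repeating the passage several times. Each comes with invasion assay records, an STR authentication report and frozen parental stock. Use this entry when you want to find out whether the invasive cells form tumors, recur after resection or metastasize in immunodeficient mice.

Most people would start by injecting both lines and comparing growth curves. Those curves cannot tell you which cells grew. An authenticated subline that has been invasive for months may still hold many parental-like cells, and they can give rise to almost every lesion. Step 5 is the essential comparison.

1. Identify an inherited marker before injecting. Examine parent and subline by DNA-content cytometry and copy-number profiling, sorting separate peaks first because bulk profiles average them. If nothing distinguishes them, consider barcoded, characterized clones.

2. Measure each population's percentage in the actual injection batch, since proportions drift in culture. Identify peaks by DNA index, which is the G1 position divided by that of diploid human lymphocytes. Ignore shifts within the coefficient of variation, about 2–4%. Parental G2/M cells can mimic a near-tetraploid G1 peak, so gate out doublets and look for that population's own G2/M peak at double the signal.

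3. Collect every tumor, recurrence and accessible metastasis unfixed, because lesions can differ. Freeze part for DNA.

4. Mince the remainder in 0.1 M citric acid with 0.5% Tween-20 to release nuclei. Pass them through 50 µm mesh to remove clumps, and stain with DAPI.

5. Express each population as a percentage of human tumor nuclei, and compare every lesion with the injection batch. Leave out the mouse peak, found below human lymphocytes, because stroma would dilute the percentages.

6. Check a second marker, since cells can lose chromosomes. An amplification unique to parental-like cells points to their outgrowth.

7. Assign behavior only to populations you recover. If composition was not measured, record the responsible cells as unknown.

8. If the selected population is depleted, purify it, repeat the invasion assay and inject it alone. Losing within a mixture does not show that it cannot form tumors.

Evidence on how often such takeovers occur is thin, so check each subline, and do not assume that invasive or tetraploid cells are generally less tumorigenic.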